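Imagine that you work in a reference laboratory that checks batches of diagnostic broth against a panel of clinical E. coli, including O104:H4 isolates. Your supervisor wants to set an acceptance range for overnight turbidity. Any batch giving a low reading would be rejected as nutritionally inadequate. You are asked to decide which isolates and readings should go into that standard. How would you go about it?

An overnight reading tells you how much turbidity remains, and a culture may have been much denser a few hours earlier. Some laboratory K-12 strains carrying the O104:H4 outbreak Stx2a phage show this clearly. They keep pace with their phage-free parent in LB, then decline in early stationary phase to something like 10–30% of its final OD. The prophage is probably inducing and lysing them.

That behaviour has not been established in the clinical isolates themselves. For your panel it is a reason to look, because you could otherwise reject perfectly nutritious broth.

Begin with the typing records to see which phage each isolate carries. Stx2a phages differ, and you should not expect the same behaviour from 933W, for example.

Now comes the essential part. In the containment these isolates require, record complete 24-hour curves in triplicate in each broth. Include a phage-free parent if one exists. Otherwise, use your usual control strain, remembering that it differs in other ways too. Keep some of each exponential starter and each final culture. Ask whether the isolate falls clearly from its own peak while the control stays up. A doubling time cannot answer that.

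Before blaming nutrition for any low value, boil 50 μL of the saved samples for 10 minutes and run qPCR. Take the stx2a Ct minus the gapA Ct for each. Subtract the final difference from the starter difference, and raise two to that power. This roughly estimates the increase in phage copies per chromosome, so ten cycles means about a thousandfold.

A fall with an increase in the thousands suggests phage lysis. A fall without much increase sends you to the microscope and to viable counts. Low growth with neither makes nutrition worth investigating.

For your standard, then, set overnight limits only for the isolate and broth combinations whose curves hold up, and judge the others by their full curves.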